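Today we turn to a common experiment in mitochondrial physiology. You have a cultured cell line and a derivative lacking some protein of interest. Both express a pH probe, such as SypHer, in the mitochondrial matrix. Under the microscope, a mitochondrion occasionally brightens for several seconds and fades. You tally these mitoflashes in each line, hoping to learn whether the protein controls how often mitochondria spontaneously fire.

Every flash is an alkalinization that accompanies a transient depolarization, but a depolarization need not produce a flash. The fraction that do is called coupling, so flash frequency equals depolarization frequency times coupling. Your tally measures only the product. A cell without OPA1 can look nearly silent in pH while depolarizing at its normal rate, and no probe calibration will reveal that.

So put both reporters in every cell. Load TMRM, starting at 20 nM for fibroblasts or 4 nM for HeLa cells. At 37°C, image SypHer at 488 nm and TMRM at 561 nm concurrently, at least once a second.

Now comes the step that matters most. Identify events using TMRM alone, because starting from flashes would discard exactly the events you are missing. Look for sudden, reversible losses that exceed a threshold set from baseline noise. A region that dims synchronously counts once.

Next, inspect SypHer at those times and places. Confirm that the mitochondrion stayed in focus, and call the event coupled if fluorescence rises above noise within about a frame of onset. The recoveries need not match.

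For each cell, divide depolarizations by minutes recorded, and divide coupled events by all depolarizations. An eventless cell has zero frequency and undefined coupling. Collect roughly 60–200 depolarizations per condition over three or more experiments, and compare the measures separately. Frequency tells you about initiation, while coupling tells you about the pH response.

Before believing a difference, verify that both lines have polarized mitochondria and adequate probe range, and that they are healthy, since early apoptotic stress lowers coupling. Restore the protein and measure again, allowing for partial rescue. Even then, low coupling does not name a mechanism.

Laboratories have had mixed results here, so test this in your own system, starting with whether untreated wild-type coupling is around 90% or higher.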